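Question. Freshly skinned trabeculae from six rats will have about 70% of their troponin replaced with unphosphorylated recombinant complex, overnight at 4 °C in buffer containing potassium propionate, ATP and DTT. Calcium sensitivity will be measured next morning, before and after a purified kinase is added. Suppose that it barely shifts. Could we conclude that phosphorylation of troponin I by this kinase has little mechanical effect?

Model answer. That inference assumes that the material stays as supplied throughout a long incubation. Yet components left together can go on reacting or rearranging, even when chilled, so that less of the original form remains. Peptide–RNA particles, for instance, can become less toxic over weeks in a refrigerator, possibly because free peptide joins the particles or sticks to the tube.

Here the form being lost is unphosphorylated troponin I. Dilution of a native 1.8 mol Pi/mol predicts 0.54, but such an exchange can leave about 0.9, probably because the tissue's own kinases act on the new protein. Calcium sensitivity may thus be lowered already, and an effective kinase could appear ineffective.

The conclusion is unsafe until the experiment is repeated with dephosphorylation between exchange and measurement. Wash out ATP and EGTA, then apply 3,000 units/mL lambda phosphatase with 1 mM MnCl₂ for one hour at room temperature. Phos-tag blots should show under 0.1 mol Pi/mol, and should include a time-matched control without added kinase. Other proteins also lose phosphate and may contribute to the response. Return each trabecula to relaxing solution and record its own baseline immediately.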